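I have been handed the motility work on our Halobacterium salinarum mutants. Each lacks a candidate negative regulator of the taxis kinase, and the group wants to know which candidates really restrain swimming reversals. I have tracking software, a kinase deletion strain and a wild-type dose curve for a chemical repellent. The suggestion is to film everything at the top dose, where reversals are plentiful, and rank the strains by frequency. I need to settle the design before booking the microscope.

First I must give every strain a full dose series, from zero through the wild-type plateau, with the kinase deletion alongside. Losing a brake can raise reversals under weak stimulation yet nearly abolish them under strong stimulation, apparently through excess signal. At the top dose alone, my best inhibitor could rank last and pass for an activator.

I will space doses closely around half the plateau dose, avoid forcing a saturating fit, and compare strains on both sides of any crossover. Frequency will be verified reversals divided by tracked time.

If a curve starts high and collapses, I will weaken the pathway in that mutant, ideally by deleting a nonessential amplifier. Returning reversals would point to too much signal, whereas too little signal predicts no rescue. I would also replace the repellent with an activated receptor, if we can get one, to exclude toxicity.

This behavior is known from Myxococcus FrzE receiver mutants, and its mechanism is unresolved. I cannot assume an archaeon shares it, so my curves will have to decide.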